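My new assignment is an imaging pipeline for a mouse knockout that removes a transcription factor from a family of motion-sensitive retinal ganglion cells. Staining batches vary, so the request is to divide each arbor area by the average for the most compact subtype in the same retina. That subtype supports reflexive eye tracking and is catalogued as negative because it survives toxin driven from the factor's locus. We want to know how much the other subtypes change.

That denominator worries me. Escaping ablation is compatible with low expression, and low expression can still matter for growth. If my reference cells shrink by the same proportion as the others, the ratio will report no effect at all.

Before writing code, I need fluorescent in situ images of the compact subtype, backlabeled from its brain target in controls. I will compute mean intensity minus background per cell and see whether it exceeds the knockout signal. Next I will rank all the subtypes. If arbor area increases with expression and the compact cells have transcript, my prediction is that they become even more compact. A sensitive assay showing none would remove my grounds for that prediction.

The pipeline will report absolute areas for every subtype, comparing littermates stained together and sampled at equivalent retinal locations. It will also log markers and cell counts. I will ask for eye-tracking gain, meaning eye velocity divided by stimulus velocity, since a reflex can be present yet weak. I am extrapolating from Brn3b in melanopsin cells, so a small first batch must test the idea here.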